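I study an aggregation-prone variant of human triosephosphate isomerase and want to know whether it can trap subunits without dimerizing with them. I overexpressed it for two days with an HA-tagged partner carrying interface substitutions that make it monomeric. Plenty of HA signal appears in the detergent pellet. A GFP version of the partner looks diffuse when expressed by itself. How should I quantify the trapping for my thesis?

First find out how much of the HA-tagged partner pellets without the variant. SOD1 shows why this matters. Its engineered monomer F50E/G51E is nearly native when purified, yet untagged it becomes about as insoluble as the ALS mutant A4V after two days of overexpression in HEK293FT cells. Fluorescent fusions of that human monomer still look soluble, so your GFP images offer little reassurance. This behavior is not established for all engineered monomers, and you need to test yours.

Express the exact HA construct alone, keeping the cells, expression level, harvest time and detergent unchanged. Run wild-type enzyme and your aggregating variant as low and high standards. For each, calculate pellet signal divided by supernatant signal.

If the partner resembles wild type, its appearance in the pellet on co-expression is a usable readout. If it is already high, calling that band trapped protein overstates your case. Compare ratios with and without the variant at 24 and 48 hours, and do not assume a constant background. A shift shows that one protein affects the other, but claiming shared aggregates takes independent evidence of association.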